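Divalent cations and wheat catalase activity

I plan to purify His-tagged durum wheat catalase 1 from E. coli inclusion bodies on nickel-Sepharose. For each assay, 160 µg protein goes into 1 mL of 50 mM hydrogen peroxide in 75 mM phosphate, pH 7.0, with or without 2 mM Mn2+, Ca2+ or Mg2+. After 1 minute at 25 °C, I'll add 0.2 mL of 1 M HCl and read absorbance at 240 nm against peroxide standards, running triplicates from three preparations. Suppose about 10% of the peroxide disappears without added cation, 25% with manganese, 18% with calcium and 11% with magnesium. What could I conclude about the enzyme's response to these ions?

My first thought is that a metal could destroy peroxide without any help from the enzyme. Manganese is the only candidate, since calcium and magnesium have no suitable redox chemistry. To explain the rise from 10% to 25%, it would have to remove an extra 7.5 mM peroxide in a minute, nearly four molecules per manganese ion. Manganese can do appreciable catalase-like chemistry in bicarbonate or alkaline solution, but it is sluggish in neutral phosphate. I would expect a small contribution, which a tube without enzyme would show.

Next I wonder how much metal stays dissolved. In 75 mM phosphate, 2 mM manganese or calcium is likely to form complexes and some precipitate. The HCl should bring the pH to around 1 and dissolve those phosphates before reading, so turbidity is an unlikely explanation. Still, the enzyme will have seen less than 2 mM free ion, and a different amount for each metal.

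I also need to consider the background at 240 nm. After quenching, the starting peroxide gives an absorbance of about 1.8, so 10% consumption is only 0.18. This much protein could contribute a few tenths, as a rough estimate. Left unsubtracted, that would understate consumption and inflate the fold stimulation, although a shared offset would preserve the ranking. Adding acid before enzyme gives me the right zero for each condition.

With those zeros subtracted, I would conclude that manganese stimulates this preparation about 2.5-fold and calcium about 1.8-fold, while magnesium has no convincing effect. I would describe these as responses to 2 mM added salt in phosphate. They do not establish binding affinities or regulation in wheat, particularly as the basal activity of roughly 30 µmol per minute per mg is very low for a catalase and suggests that little of the recovered protein is properly folded and loaded with haem.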